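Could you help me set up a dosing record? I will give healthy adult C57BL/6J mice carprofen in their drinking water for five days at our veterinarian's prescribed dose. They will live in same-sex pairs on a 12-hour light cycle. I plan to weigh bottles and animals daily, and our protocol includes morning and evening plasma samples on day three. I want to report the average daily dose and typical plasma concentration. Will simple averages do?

A bottle's daily weight loss is the sum of many small drinks, taken more in darkness than in light, plus a little leakage. Plasma concentration depends on the timing of those drinks and how quickly the drug is cleared.

That can make averages misleading with meloxicam. At around 20 mg/kg/day, it falls below its estimated therapeutic range late in the light phase, probably because rapid clearance combines with reduced daytime drinking. Five days of it also injures the gut in this strain. Your bottles will contain carprofen, which gives steadier levels, so the ordinary approach fits your question.

1. Record body weight and water use for a few days beforehand. Handle a bottle on an empty cage in the same way to estimate leakage.

2. Calculate the concentration in mg/mL as the prescribed dose in mg/kg/day, multiplied by body weight in kg, divided by daily intake per mouse in mL.

3. Weigh bottles and mice at the same hour each day. Subtract leakage and count each gram of water as one milliliter. Take marked weight loss or reduced drinking to your veterinarian promptly.

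4. Multiply the daily volume consumed by the concentration, then divide by the pair's combined weight in kg. This gives mg/kg/day. Treat the cage as the unit, since you cannot tell which mouse drank what.

5. Take your planned plasma samples from a few mice of each sex as the dark and light phases end. Summarize them by sex and time, and give an overall mean. As with any regimen, low evening values would call for a change.

These numbers describe exposure. Pain relief and gut safety would need their own confirmation if you later adopt the regimen for a procedure. For this experiment, keep the water dosing and report the averages with their spread, as planned.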